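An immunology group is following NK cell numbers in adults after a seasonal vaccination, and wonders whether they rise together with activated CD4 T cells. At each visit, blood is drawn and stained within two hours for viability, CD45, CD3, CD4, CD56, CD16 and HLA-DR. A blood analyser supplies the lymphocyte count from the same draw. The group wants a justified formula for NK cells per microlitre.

Begin with what produces a CD3 signal. For a single cell, measured fluorescence is the sum of background, the cell's own CD3 and any CD3 acquired from other cells.

A T cell has a large second term, whereas an NK cell displays essentially no surface CD3 of its own. The third term matters after NK cells have been cultured directly with activated T cells. Contact there can make real NK cells CD3-dim, so they must be recognised by a prior label or by positive NK markers.

These samples go straight from the vein to the staining tube, with no co-culture. The third term can therefore be neglected, even though some circulating T cells are activated. NK cells sit at background, T cells sit well above it, and the standard boundary separates them.

Select live CD45-bright lymphocyte singlets and count the CD3−CD56+ events. Then:

NK cells per microlitre = (CD3−CD56+ events/lymphocyte events) × lymphocytes per microlitre.

Cells positive for both CD3 and CD56 are treated as T cells and stay out of the numerator. Apply this at every visit, and compare each person's change with their change in HLA-DR-positive CD4 T cells.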